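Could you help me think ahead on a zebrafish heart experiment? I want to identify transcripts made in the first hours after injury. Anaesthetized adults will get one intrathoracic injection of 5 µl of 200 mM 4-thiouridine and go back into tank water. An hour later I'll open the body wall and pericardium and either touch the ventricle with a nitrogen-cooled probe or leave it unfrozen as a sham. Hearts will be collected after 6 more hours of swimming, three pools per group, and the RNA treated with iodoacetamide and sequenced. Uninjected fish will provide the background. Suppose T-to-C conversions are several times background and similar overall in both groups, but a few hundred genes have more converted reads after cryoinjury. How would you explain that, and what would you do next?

The obvious reading is that cryoinjury increases production of those few hundred transcripts. Iodoacetamide makes incorporated 4-thiouridine read as C, so converted reads mark RNA made during the roughly seven hours since injection. Similar overall conversion suggests a selective response against comparable labeling.

Opening the pericardium could let some of the injected label escape. That would undo the interpretation if too little remained to label RNA, or if one group lost much more. However, a small nucleoside has had an hour to enter tissue and become trapped as phosphorylated nucleotides, and the shams get the same opening. Your measurements also answer the question: conversions are several times background and similar in both groups. Leakage would lower labeling broadly, and would not single out a few hundred genes, so I would leave the injection and surgery as they are.

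Next, I would mask T-to-C variants using the uninjected fish, estimate new RNA per gene, and test injury against sham with pools as replicates and false-discovery control. I would then look for enriched pathways, expecting wound signaling and innate immunity, and localize the strongest candidates by in situ hybridization. That will show which come from border-zone muscle, endocardium, epicardium or arriving leukocytes.

The first reading holds: these genes represent the early response to cryoinjury, over and above the response to surgery.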